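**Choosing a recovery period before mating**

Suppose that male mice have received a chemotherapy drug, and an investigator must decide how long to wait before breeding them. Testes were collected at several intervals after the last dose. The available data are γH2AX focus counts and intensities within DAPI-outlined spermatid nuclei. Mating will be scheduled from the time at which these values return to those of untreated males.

The schedule is sound only if the signal comes from chromatin. Anti-γH2AX might also label the developing acrosome, although this remains unverified and reports on round spermatids conflict. Neither primary omission nor bright sex bodies would expose such binding. Before choosing a date, co-stain normal testis with peanut agglutinin and inspect each stage in single confocal planes. Where γH2AX traces the acrosome, rescore after excluding the acrosome plus a margin for optical blur. Otherwise, retain whole nuclei. Compare identical steps across time points, because elongating spermatids naturally carry γH2AX around steps 9–12.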